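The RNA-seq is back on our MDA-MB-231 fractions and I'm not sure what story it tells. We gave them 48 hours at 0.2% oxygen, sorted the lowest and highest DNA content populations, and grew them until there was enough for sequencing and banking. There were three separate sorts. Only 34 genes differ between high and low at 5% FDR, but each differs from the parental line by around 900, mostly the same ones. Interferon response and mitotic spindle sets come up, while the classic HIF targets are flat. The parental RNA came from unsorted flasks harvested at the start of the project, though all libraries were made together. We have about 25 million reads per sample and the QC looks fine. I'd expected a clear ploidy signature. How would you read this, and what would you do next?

My best bet is that your fractions ended up with similar ploidy. A high DNA gate also catches G2/M cells and doublets, and true polyploids often get outgrown. The low fraction may also have drifted upward, since severe hypoxia might cause failed divisions after reoxygenation, though that's uncertain in this line.

The 900 shared genes could reflect culture history, sorting, hypoxia or a shared ploidy gain, which this parental control can't separate. Interferon and spindle sets often shift with density and growth rate, and flat HIF targets are expected after reoxygenation.

- First, thaw all six fractions for propidium iodide profiles and chromosome counts alongside parental cells, to see whether either side moved.
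- If high and low match, re-sort with FUCCI to isolate G1 cells, including from normoxic cultures. Harvest early or derive verified clones, rechecking ploidy at harvest.
- If they differ, the small signature is plausible, since normalization hides uniform scaling with ploidy.

Before pursuing the shared genes, run qPCR on a few against passage-matched, mock-sorted normoxic and hypoxic cells at equal confluence.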